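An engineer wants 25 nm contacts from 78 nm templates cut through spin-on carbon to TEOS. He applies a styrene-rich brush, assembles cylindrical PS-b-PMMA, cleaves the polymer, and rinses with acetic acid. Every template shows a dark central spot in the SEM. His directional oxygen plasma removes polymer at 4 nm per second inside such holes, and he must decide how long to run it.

Measure the polymer under the developed holes by cross-sectional TEM before choosing any time.

Question 1: Why is the brush thickness an unsafe substitute for that measurement?

Answer: The brush may turn the carbon PS-wetting yet leave the TEOS attractive to PMMA. Chains near the bottom then put their PMMA blocks on the oxide and their PS blocks overhead. The cylinder terminates on this acid-insoluble PS, which can extend for tens of nanometers below a convincing dark spot.

Question 2: How could he anticipate this using flat samples?

Answer: He can anneal a lamellar PS-b-PMMA film of 1.25 periods on brushed and unbrushed pieces of both materials. Provided PS occupies the free surface, islands on brushed carbon and holes on brushed TEOS reveal the plug-forming combination. Bare oxide shows what PMMA wetting looks like under his anneal.

Question 3: Supposing the residue were 36 nm, what should he run?

Answer: Clearing takes 36/4 = 9 seconds, plus overetch. He should confirm that the mask can afford this before proceeding to the fluorocarbon etch.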